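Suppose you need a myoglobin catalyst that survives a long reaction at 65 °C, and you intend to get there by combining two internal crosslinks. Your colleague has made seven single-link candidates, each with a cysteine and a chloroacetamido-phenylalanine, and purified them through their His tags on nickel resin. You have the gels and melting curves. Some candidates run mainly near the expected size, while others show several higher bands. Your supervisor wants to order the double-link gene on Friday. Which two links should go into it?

Remake the single-link candidates without the tag before you choose. With this electrophile, tagged, nickel-purified protein can form dimers and oligomers even when the site is good. Those melting curves may describe mixtures, and you could leave your best link out of the final catalyst.

So put a TAA stop ahead of the tag, because cleaving it afterward may be too late. Lyse in 20 mM potassium phosphate with 10 mM NaCl at pH 6.0, bind to SP Sepharose, and run a gradient to 500 mM NaCl. Pool the full-length protein and leave it overnight near pH 8.5 to encourage closure. Return it to pH 7.0, quantify the bands, and remove leftover dimer on Superdex 75.

Now look for the 36 Da loss, and compare melting temperature, heme retention and activity. Combine two links that stabilize without sacrificing catalysis, and test that protein tag-free too.

I should tell you that the evidence for this tag effect is narrow and its cause unknown. Running your old and new preparations side by side will show whether it affected you.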